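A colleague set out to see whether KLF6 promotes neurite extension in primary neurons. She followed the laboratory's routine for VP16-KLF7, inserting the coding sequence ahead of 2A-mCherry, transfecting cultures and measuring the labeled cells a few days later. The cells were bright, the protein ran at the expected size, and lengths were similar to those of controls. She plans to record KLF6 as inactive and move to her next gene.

Repeat the assay with untagged KLF6 and a separate reporter before recording a negative. The design she borrowed works for VP16-KLF7 but can strip KLF6 of most of its ability to lengthen neurites. Her fluorescence and blot show that protein was made, which leaves its activity an open question.

She should restore the stop codon, express the wildtype gene from CMV, and deliver one part EGFP plasmid with every four parts KLF6 plasmid. Controls need EBFP in an identical vector and the same DNA total. Nearly all green neurons should then carry the test gene, which a KLF6 stain can confirm. If these are rat cortical cultures, pups about a week old are a good source. After two to three days, she should measure βIII-tubulin-stained neurites in at least 200 green cells per condition, comparing culture means over at least three litters.

This weakness has not been widely examined, so it may not explain her result. Including her original plasmid in the repeat will show whether it does.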